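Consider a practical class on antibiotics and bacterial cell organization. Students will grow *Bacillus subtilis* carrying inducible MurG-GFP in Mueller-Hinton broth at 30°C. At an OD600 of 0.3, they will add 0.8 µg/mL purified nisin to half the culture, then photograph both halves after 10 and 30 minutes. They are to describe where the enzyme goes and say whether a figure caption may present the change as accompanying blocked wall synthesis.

The reading of a MurG image depends on what is already known about the drug. With an uncharacterized compound, large foci cannot establish that wall synthesis has stopped, because the ionophore valinomycin also produces them in cells that keep building wall. Assigning a mechanism then calls for MreB movement and depolarization assays.

Here the drug is nisin. It binds the wall precursor lipid II and stalls wall synthesis. It depolarizes the membrane as well, but that second action does not cancel the first. The students are illustrating an established mechanism, so the ordinary reading is correct and further reporters are unnecessary.

They should photograph treated and untreated cells with identical exposure settings, display them on the same intensity scale, and choose intact cells from several fields. For each time point, they should note the size of the foci and how much fluorescence lies away from the membrane. Nisin gathers MurG into large foci and displaces it into the cytosol. The caption should describe this redistribution as accompanying nisin's inhibition of wall synthesis.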